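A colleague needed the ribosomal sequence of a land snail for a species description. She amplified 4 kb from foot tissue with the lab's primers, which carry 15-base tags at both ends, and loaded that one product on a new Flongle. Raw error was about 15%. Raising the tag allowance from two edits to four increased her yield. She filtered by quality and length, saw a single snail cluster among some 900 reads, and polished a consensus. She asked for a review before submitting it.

Relaxing tag matching is a common way to keep more reads, and its weakness is that noisy tags can be credited to the wrong specimen. In a pool, four edits in a 15-base tag can mix taxa badly enough to spoil the consensus, even with well-separated tags. There, one would start at two edits and sequence more for depth.

That failure needs other specimens to supply the misplaced reads. This library held one snail's product, and the flow cell was new, so it had no leftovers from an earlier run. A read with a battered tag still came from her PCR. The four-edit setting is fine, and there is no reason to sort again or resequence.

Her remaining work covers the ordinary risks. Filtering removed poor and truncated reads, and clustering gave no sign of co-amplified fungi or parasites, which no tag setting would have excluded. Her 900 reads are well above the usual target of 100 or more. She should give the alignment the normal inspection around indels and submit the sequence.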